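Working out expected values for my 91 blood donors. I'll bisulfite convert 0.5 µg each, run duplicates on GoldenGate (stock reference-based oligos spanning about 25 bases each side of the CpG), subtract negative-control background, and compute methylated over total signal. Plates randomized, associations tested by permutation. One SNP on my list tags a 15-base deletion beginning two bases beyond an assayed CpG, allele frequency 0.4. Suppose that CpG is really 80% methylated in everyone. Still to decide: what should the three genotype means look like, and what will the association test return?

Hardy–Weinberg proportions give roughly 33 donors without the deletion, 44 heterozygotes and 15 deletion homozygotes.

Could altered binding masquerade as methylation? The deletion removes 15 of about 25 bases on one side, right beside the extension and ligation site, so that chromosome should yield almost no product. Methylated and unmethylated signals are lost together. Heterozygotes therefore have less total signal, but their intact chromosome still reads 80%.

Deletion homozygotes have no intact template. After background subtraction, their ratio is residual noise over residual noise, scattering around a value set by the two channels' backgrounds, or falling toward zero if the software adds a denominator offset. Duplicates, randomization and permutation cannot remove a failure that follows genotype. I should flag these samples by total intensity and remeasure by bisulfite sequencing with primers outside the deletion.

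I expect means of about 0.8, about 0.8, and an erratic value probably well below 0.8. Unless those failed measurements are excluded, the test will probably return a significant, recessive-looking association despite identical methylation in everyone.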